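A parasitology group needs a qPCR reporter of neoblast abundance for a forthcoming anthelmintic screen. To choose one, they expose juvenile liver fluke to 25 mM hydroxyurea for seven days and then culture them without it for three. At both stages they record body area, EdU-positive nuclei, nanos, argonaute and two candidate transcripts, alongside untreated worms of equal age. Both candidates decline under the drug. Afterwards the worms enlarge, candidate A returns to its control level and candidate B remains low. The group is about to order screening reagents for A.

**1. Does the enlargement show that the neoblasts have recovered?**

It does not. After this regimen, growth can resume while labelled nuclei remain at roughly a seventh of the untreated number. Assuming full recovery could therefore overestimate them about sevenfold. A faithful neoblast reporter should stay low for as long as those cells are scarce.

**2. How should the group choose its reporter?**

They should divide every readout by its age-matched control at each stage. If EdU, nanos and argonaute remain depressed, B is the better candidate, provided its decline resembles that of the markers. They should then confirm it by in situ co-localisation. A more likely reports general growth or relief from stress, so a screen built on it could miss compounds that deplete neoblasts.

**3. When would a return to control level be a fair requirement?**

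It is fair only after a treatment shown to let proliferation restart. The evidence for persistent suppression is narrow, and the transcript response is inferred. The group can pilot milder exposures and longer washouts, checking recovery with a final 24-hour EdU pulse.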